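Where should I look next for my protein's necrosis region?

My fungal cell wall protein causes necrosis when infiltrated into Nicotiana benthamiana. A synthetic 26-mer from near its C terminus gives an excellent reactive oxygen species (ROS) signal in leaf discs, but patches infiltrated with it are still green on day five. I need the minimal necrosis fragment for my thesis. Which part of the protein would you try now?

Most people would order peptides from elsewhere, but that may abandon the correct region. A nonlethal, ROS-active peptide can kill as a carrier fusion. Express your 26 residues behind His-tagged maltose-binding protein (MBP), purify, and leave the carrier attached. Infiltrate well above the full protein's half-maximal dose, perhaps at 1 µM, alongside equimolar free peptide, identically purified MBP and full-length fusion. That comparison matters because the evidence covers just one family. If your fusion kills, truncate in that format. Otherwise, verify its mass and add native flanking residues. Keep using peptides for ROS.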